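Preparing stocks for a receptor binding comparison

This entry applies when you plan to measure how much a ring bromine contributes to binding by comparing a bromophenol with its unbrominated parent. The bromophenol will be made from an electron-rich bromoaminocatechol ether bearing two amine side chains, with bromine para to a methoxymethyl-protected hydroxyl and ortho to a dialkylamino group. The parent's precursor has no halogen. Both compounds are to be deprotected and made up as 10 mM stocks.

The usual approach is to deprotect both with methanolic HCl, but this converts some of the brominated compound into the chloride and some into the very parent you are comparing it with. Proton NMR can miss the chloride, whose aromatic splitting is the same as the bromide's.

1. Deprotect the parent's precursor with HCl as usual, because it has no halogen to lose.
2. Dissolve the brominated precursor in methanol at about 0.1 M and cool it to −60 °C, because the next step releases heat.
3. Slowly add 4 equivalents of acetyl bromide. This supplies HBr without introducing chloride.
4. Stir cold for 30 minutes and at room temperature for 12 hours to finish the cleavage, then evaporate under vacuum. Purity is about 95% or better.
5. Examine the product by liquid chromatography–mass spectrometry at 78 units below its bromine-79 ion, since traces of the parent are still possible and could affect the comparison.
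6. Obtain elemental analyses, because the bromophenol forms a trihydrobromide and its free-base weight would give too dilute a stock. Make each stock using the confirmed formula weight.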